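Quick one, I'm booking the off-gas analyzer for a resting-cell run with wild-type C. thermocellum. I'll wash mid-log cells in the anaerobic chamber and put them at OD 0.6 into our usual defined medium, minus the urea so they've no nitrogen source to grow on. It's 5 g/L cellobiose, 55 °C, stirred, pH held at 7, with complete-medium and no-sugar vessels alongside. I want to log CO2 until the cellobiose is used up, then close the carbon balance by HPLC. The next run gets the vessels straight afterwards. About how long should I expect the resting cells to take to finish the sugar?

An OD of 0.6 corresponds to roughly 0.3 g/L of dry cells. At an assumed growing-cell uptake of 2 to 3 g of cellobiose per gram per hour, that fixed biomass would finish 5 g/L in about six to eight hours. A resting rate one third as fast would suggest about a day. Both estimates require the cells to maintain their activity throughout.

Acidification should not prevent that, since pH is controlled, and this much sugar yields too little ethanol or acetate for strong inhibition. Washing anaerobically limits oxygen damage. Nitrogen carried over or supplied by cysteine might permit slight growth, but probably not enough to sustain the culture, assuming the medium contains no ammonium.

The larger issue is how the cells change once growth stops. Fermentation continues only while its ATP is spent and its cofactors are recycled, and removing nitrogen takes away the main demand, biosynthesis. C. thermocellum can divert some sugar into glycogen, but that capacity is finite. It is also prone to lysis or entry into dormant forms after growth ceases, and at 55 °C damaged enzymes need replacing with little nitrogen available. Active biomass and uptake per cell may therefore both decline. For illustration, an initial rate of 0.4 g/L per hour that halves every four hours would consume only about 2.3 g/L, however long the run lasted.

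The resting cells may thus never finish. A stall with sugar remaining seems more likely than timely completion, though its timing is uncertain. Expect CO2 output to fade over hours to a day, while the complete-medium vessel finishes in roughly four to eight hours. Book a fixed 24 hours, stop then regardless, and close the balance on the sugar actually consumed by HPLC, counting residual cellobiose and glucose, since fading CO2 will not establish exhaustion.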